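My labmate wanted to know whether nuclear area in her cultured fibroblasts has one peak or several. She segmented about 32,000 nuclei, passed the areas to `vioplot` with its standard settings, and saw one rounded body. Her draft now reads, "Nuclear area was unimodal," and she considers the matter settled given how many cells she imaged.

Run `diptest::dip.test(area)` on unrounded areas and replot with `DataVisualizations::MDplot` before keeping that sentence. Even with this many nuclei, default `vioplot` can blend two equal groups about 2.5 within-group standard deviations apart into one body, probably because it smooths too much. A small p-value is evidence against unimodality regardless of that outline. If neither check finds anything, she should write "no evidence of multimodality", name both functions, and state what separation they detect in simulated samples of her size. One peak would still not prove one cell population.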